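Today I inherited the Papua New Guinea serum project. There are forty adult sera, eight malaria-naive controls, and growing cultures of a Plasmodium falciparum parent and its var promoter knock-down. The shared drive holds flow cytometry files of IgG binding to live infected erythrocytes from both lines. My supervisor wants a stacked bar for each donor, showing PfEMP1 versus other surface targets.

I could plot knock-down binding as "other" this afternoon, but that assumes the knock-down has no surface PfEMP1. It probably has some, perhaps enough to supply half its signal, which would make my "other" segments twice as tall as they should be.

A matched SBP1 knockout would be my first choice, but I have none. My instinct is to dismiss trypsin because it also cuts RIFINs. However, that happens at 1 mg/mL. At 10 µg/mL they reportedly hold up, while PfEMP1 generally comes off. Gently digested knock-down cells are therefore my baseline, provided our variant isn't resistant, as some VAR2CSA types are.

First I'll pilot 0, 5 and 10 µg/mL on a few bright sera to see where binding levels off. If digestion leaves the knock-down signal unchanged, I can skip the correction.

Then I'll split stage-matched pigmented trophozoites from both lines into PBS alone or PBS with TPCK-treated trypsin, presumably at 10 µg/mL. After 15 minutes at 37 °C, I'll add inhibitor, wash and stain all four preparations in one session with every serum at 1:10.

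For each tube I'll take the infected-cell geometric mean minus the uninfected one. Donors qualify if their mock parental value clears the naive mean plus three standard deviations. Subtracting each preparation's naive mean then gives me P for mock parent, K for mock knock-down and T for digested knock-down.

**My segments will be (P − T)/P for PfEMP1 and T/P for pooled other targets.** I'll mark the conservative (P − K)/P too, so the gap, (K − T)/P, shows presumed leftover PfEMP1.

This approach has little validation, and I could be stripping other antigens. I'll blot for RIFIN and STEVOR, including a high-dose cleavage control and an intracellular protein for cell integrity. If digested parent stays above T, I'll investigate incomplete digestion, resistant PfEMP1 or differing antigens between lines.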